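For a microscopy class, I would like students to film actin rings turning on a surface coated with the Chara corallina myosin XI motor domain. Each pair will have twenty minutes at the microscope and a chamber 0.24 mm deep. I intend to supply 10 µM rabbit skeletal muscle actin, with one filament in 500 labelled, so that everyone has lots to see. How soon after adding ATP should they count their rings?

The wait for rings depends on how densely actin covers the surface, and heavy coverage lengthens it. Near 15 filaments/µm², stable rings take about ten minutes. At three times that density they are fewer and take around twenty. At five times, streams fill the view and scattered rings take roughly half an hour. Your generous loading could therefore leave students with nothing to count before their turn ends.

Supply 2.4 µM actin instead. Have them bind it without ATP, wash with ATP-free buffer and count the labelled filaments in a known area. Dividing that count by the area and by your labelled fraction, 0.002, gives the total density. The target corresponds to about 75 labelled filaments in a square 50 µm on each side.

They should then add ATP and film for fifteen minutes under gentle illumination. Rings start within a couple of minutes, but some of those dissolve. Put the count at ten minutes on the worksheet, and dilute the actin further for the next pair if a chamber keeps streaming.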